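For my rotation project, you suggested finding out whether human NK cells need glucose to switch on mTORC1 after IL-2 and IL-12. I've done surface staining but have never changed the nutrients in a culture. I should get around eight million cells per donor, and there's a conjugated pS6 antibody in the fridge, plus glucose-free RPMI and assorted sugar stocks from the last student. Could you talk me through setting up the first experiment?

Start with an 18 hour stimulation with or without glucose, and read pS6 by flow. The essential extra is dialysed FBS, because 10% ordinary serum adds back roughly 0.5 mM glucose.

1. Make one batch of glucose-free RPMI with 10% dialysed FBS and 2 mM glutamine, unless already included. Split it and add 10 mM glucose to half, leaving the rest without any substitute sugar. I'd make a fresh, filtered 1 M stock rather than trust the inherited ones.

2. Plan five conditions: unstimulated and stimulated in each medium, plus stimulated in glucose with 20 nM rapamycin, which shows what mTORC1 being off looks like. Duplicates at 200,000 cells per well use two million cells, leaving plenty for staining controls.

3. Wash all the cells twice in glucose-free medium and plate in a round-bottom 96-well plate, at 200 µl final volume. Add rapamycin 30 minutes before the cytokines. Reasonable starting doses are 500 U/ml IL-2 and 10 to 30 ng/ml IL-12.

4. Next morning, stain briefly with fixable viability dye and fix promptly in 2 to 4% formaldehyde for 15 minutes. Time spent in PBS starves your controls too, so keep this quick.

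5. Permeabilise as the pS6 datasheet recommends, often with ice-cold 90% methanol for 30 minutes. Wash well, then stain for pS6, CD56 and CD3, including a control without pS6 antibody. Try the panel on spare cells first, since methanol damages some epitopes and destroys PE or APC added beforehand.

6. Gate on live, single, CD56-positive, CD3-negative cells and record percentage pS6-positive and median intensity. Examine CD56 bright and dim cells separately if you can, since they respond differently.

Cytokines should raise pS6 and rapamycin should block it. If so, a smaller rise without glucose, with similar viability, supports a glucose requirement. If starved cells die, shorten to four to six hours. Repeat with at least three donors, then try a glucose titration or 10 mM galactose, which supports little glycolysis, to ask whether rapid glycolysis is what matters. Galactose can sustain enough respiration to keep mTORC1 on in some cells. NK cells may differ, but keep the sugar-free wells alongside it, since high pS6 in galactose alone wouldn't rule out a response to glucose shortage.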